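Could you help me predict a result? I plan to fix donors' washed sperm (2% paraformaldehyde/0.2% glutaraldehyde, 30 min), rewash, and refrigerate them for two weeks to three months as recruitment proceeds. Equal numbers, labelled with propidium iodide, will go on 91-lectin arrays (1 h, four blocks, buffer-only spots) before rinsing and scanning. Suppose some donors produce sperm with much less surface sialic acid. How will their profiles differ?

Storage is the step that differs most between your samples, so I would first ask whether glycans could disappear in the refrigerator. Sialic acid linkages hydrolyse with acid and heat, but very slowly in cold, neutral buffer. Fixation largely inactivates endogenous sialidases, and glutaraldehyde anchors glycoproteins with durable crosslinks. Some glycolipid may escape, but imitating a large donor difference would require losing much of the total surface sialic acid between two weeks and three months. That is unlikely unless the tubes become contaminated.

The fixative also consumes amino groups, leaves some reactive aldehydes and adds autofluorescence, while leaving the sugars essentially intact. Residual aldehydes could attach cells to any printed protein, which buffer-only spots would not reveal. To obscure the result, though, that attachment would have to rival multivalent lectin capture, which is unlikely after a brief 0.2% treatment, washing and storage. Dim spots among the other lectins will show you that it is small.

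Propidium iodide enters fixed cells and binds their DNA without occupying the glycans. Its brightness depends on chromatin packing, so equal cell numbers may fluoresce somewhat differently between donors. That scales all of a donor's spots together and cannot move different lectins in opposite directions. Washing removes loosely adsorbed seminal proteins, and rinsing removes weakly held cells, so you are comparing the firmly attached coat on a nonlinear scale.

Donors with much less sialic acid should show weaker binding to SNA and the Maackia lectins, depending on the linkages lost, and probably somewhat weaker binding to WGA. Exposed galactose and GalNAc should increase binding to PNA and ECL, and possibly to RCA-I, SBA and WFA. Mannose binders such as ConA and GNA should change comparatively little. I expect that reciprocal pattern to remain readable throughout your storage range.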